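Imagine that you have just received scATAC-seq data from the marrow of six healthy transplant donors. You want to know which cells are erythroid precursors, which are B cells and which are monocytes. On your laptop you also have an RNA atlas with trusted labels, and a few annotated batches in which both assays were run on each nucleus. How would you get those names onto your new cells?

These data arise when a transposase tags open DNA. A diploid cell offers only two copies of a site, and we recover only some tagged fragments, so even an open peak usually reads zero.

You will be tempted to use peaks anyway, since the paired cells form a bridge between the assays. Start with gene activity. You give up distant enhancers, but you can get more labels right, probably because sums are steadier than scattered counts.

So total the fragments over every gene plus 2 kb upstream, processing bridge and donor cells identically. Build the bridge's ATAC reduction in Seurat from those totals. Project your donors into it, and let bridge integration bring the atlas names across.

The evidence is slim beyond broad marrow types, so test this yourselves. Put the labels into common categories, make each paired batch the bridge in turn, and classify the others with their RNA hidden. Average the per-type error rates, do the same for peaks, and see which is lower.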